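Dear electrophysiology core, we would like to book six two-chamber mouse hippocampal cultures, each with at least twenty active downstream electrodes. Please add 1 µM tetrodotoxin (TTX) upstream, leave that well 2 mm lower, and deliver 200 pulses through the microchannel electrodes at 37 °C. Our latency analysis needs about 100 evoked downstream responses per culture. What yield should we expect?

Sparse electrode coverage often limits yield, but twenty active sites is ample. Our concern is that the request places a blocker of excitation immediately beside the spot we must excite. With an open fluid connection, even modest spread of such a blocker can turn delivered stimuli into blanks.

Under these conditions TTX leaves roughly a tenth of the usual responses, probably because it reaches the channel axons despite the level difference. Even a culture that normally answers every pulse might give you only twenty or so, while appearing healthy between pulses. All six could fall short.

We recommend amending the request to CPP plus CNQX upstream, each at 50 µM, with no TTX. Blocking excitatory synapses quiets that network and leaves its axons responsive, so the yield should stay close to the untreated value. We would keep your fluid levels, run one train beforehand and another after 20 minutes of settling, and send you recordings from both chambers to verify the block.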